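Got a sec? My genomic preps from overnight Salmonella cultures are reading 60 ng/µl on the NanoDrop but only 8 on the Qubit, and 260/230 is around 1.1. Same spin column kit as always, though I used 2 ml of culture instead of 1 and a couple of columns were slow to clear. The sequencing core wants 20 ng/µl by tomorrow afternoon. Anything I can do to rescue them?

Yes, probably. Trust the Qubit: the extra culture most likely overloaded the columns, and RNA and carried-over contaminants are inflating the NanoDrop reading. You need to clean and concentrate the DNA.

1. Start fresh overnight cultures now as insurance, and ask the core for its minimum volume. A 100 µl eluate holds about 800 ng, enough for roughly 25 ng/µl in 20 to 25 µl after losses. A 50 µl eluate gives you only half that volume.

2. Add an equal volume of AMPure or similar beads, bind for five minutes and wash twice with fresh 80% ethanol. Dry briefly, then elute in a fifth of your starting volume of 10 mM Tris for ten minutes at 37 °C. A genomic cleanup column also works, but a SpeedVac would concentrate the salts too.

3. Recheck on the Qubit with fresh standards, and look for a 260/230 near 1.8 or above. Try one prep before committing the rest.

If any fall short, extract again in the morning from 1 ml of culture, with RNase A, complete lysis, an extra wash and a dry spin, then elute in 50 µl of warm buffer. That takes about two hours, so you can still make the deadline.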